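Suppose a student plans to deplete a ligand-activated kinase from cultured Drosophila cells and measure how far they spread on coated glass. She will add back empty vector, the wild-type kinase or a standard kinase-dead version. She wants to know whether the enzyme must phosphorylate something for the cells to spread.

Add a differently disabled mutant, such as one with a single ligand-contact substitution.

1. Why isn't the standard mutant enough? Apparently inactive mutants can disagree. In RNase L, Y312A restores suppression of migration while R667A doesn't. Whether that solitary case carries over to kinases is unknown.

2. What else should she test? She should measure expression and residual activity in her fly cells, and put a kinase-domain deletion into knockouts.

3. How should she decide? If a mutant lacking detectable activity and the deletion both rescue, catalysis is dispensable. If every inactive mutant fails, she should tentatively assume it is needed.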